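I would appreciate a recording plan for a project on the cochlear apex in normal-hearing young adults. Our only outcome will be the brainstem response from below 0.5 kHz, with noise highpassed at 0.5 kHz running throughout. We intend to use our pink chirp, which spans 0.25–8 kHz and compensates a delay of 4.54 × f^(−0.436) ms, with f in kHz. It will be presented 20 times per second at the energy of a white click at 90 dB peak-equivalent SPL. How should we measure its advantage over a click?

Your pink chirp suits this job. Pink is a poor choice at this level when the aim is a large response from the whole cochlea, because the basal bands lose up to a third of their amplitude relative to a matched click. You are masking those bands and measuring only what comes from below 0.5 kHz. That region gains roughly 40% with either a pink or a white chirp, so the loss does not enter your outcome.

1. Make a reference click with the same pink spectrum, bandwidth and energy as the chirp. The two should differ only in when their frequencies arrive, so that any gain can be credited to the sweep.

2. Calibrate both through the earphone you will use. Match energy, since equal peak levels would give the longer chirp more energy than the click.

3. Give the masker the same spectral shape, set it to 80 dB SPL before filtering, and highpass it at 0.5 kHz. Confirm in a pilot session that the unfiltered noise abolishes the response, which shows that it is strong enough.

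4. Record clicks and chirps from each listener at 20 per second, alternating blocks and keeping the masker on. Collect equal numbers of sweeps, and keep replicate averages to verify that the waveforms repeat.

5. Use the masked waveforms directly. They already contain the apical contribution, so no subtraction from a quiet recording is needed.

6. Align the click and chirp responses and measure both in the same way, using a window that includes the late, broad apical wave V. Calculate 100 × (chirp − click)/click for each listener.

Expect a positive value, because the chirp offsets the travelling-wave delay and brings activity within this region into closer synchrony. Keep the pink chirp, and report the result as its benefit below 0.5 kHz.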